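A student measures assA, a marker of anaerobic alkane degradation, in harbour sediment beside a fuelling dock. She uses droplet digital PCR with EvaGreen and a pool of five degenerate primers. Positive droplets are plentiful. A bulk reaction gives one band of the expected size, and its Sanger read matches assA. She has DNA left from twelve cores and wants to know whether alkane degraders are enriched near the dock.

**1. Can she treat her count as a minimum, since the primers must miss some variants?**

No, it may be inflated. EvaGreen, like SYBR, reports any double-stranded product, so a droplet that amplifies an unrelated gene can score positive. A gel cannot separate products of similar length, and a Sanger read can hide many individually rare sequences. Both checks can pass even when most distinct sequences cannot be identified as assA.

**2. How should she find out what she counted?**

She should first assay uncontaminated sediment from the same harbour, because values near that background do not show enrichment. She then deep-sequences products from high, low and background samples, adding adapters to all five primers and keeping their assay proportions.

After merging and quality-filtering the reads, she clusters them at about 97% identity and searches a general nucleotide database, so that unrelated genes can be recognised. Her starting requirement is 70% identity and coverage against known assA. She reads the annotations and checks candidates in a tree containing verified references, with pyruvate formate lyase as an outgroup. Each cluster is then classed as target, off-target or unresolved.

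**3. What would justify a claim of enrichment?**

For each sample, she calculates f = target reads / total quality-filtered reads, with and without unresolved reads counted as target. She uses reads because clusters differ in abundance. The excess over background should survive multiplying each count by its own f. This is only a sensitivity check, since purification and reamplification alter proportions, and read fractions need not equal droplet fractions. If the excess disappears or f is low, she should redesign the primers around confirmed local sequences and retest.

Until then, she reports apparent copies that may be inflated. These are not strict upper bounds, given extraction losses and missed variants. Genes show only potential, so she should support any degradation claim by measuring alkylsuccinates, although the absence of either marker does not exclude degradation.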